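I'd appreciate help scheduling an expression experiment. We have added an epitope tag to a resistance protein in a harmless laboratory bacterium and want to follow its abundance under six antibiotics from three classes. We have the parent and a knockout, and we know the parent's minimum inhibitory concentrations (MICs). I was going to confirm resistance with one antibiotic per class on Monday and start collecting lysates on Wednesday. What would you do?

Expand Monday's test to all six antibiotics, with parent, tagged and knockout strains alongside each other. A tag that costs nothing on one drug can cost eightfold on its closest relative. Use twofold dilutions spanning the knockout's MIC to twice the parent's. Parent MIC over tagged MIC gives the loss, while tagged over knockout gives the protection left. Proceed despite some loss if protection is substantial throughout, and otherwise retag. On Wednesday, scale each dose series to the tagged strain's MIC, watch growth, and make that strain your baseline for comparisons.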